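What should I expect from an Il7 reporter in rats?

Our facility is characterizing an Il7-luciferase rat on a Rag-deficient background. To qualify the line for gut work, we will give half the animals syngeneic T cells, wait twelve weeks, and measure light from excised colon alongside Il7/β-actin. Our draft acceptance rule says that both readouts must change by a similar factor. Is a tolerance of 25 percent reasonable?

That rule could reject a faithful reporter. Light scales with producer number times promoter activity per producer. Normalized mRNA scales with producer fraction times transcripts per producer, divided by mean reference transcripts per cell. Colonic epithelium makes IL-7 and supplies much of the reference RNA, so losing it dims the organ while largely cancelling in qPCR.

In lymphopenic mice, restoring T cells can therefore lower light while raising Il7/β-actin. The cells consume surplus IL-7, reversing epithelial hyperplasia and apparently easing the repression of Il7 that depends on its receptor. Findings are mixed between laboratories even in mice, so test each link in your rats.

1. Establish whether the epithelium shrinks after transfer by scoring crypt height, producers per crypt and the Ki67-positive fraction.
2. Measure Il7/β-actin in the same colons. Relief of repression predicts a modest increase.
3. If available, include Rag-deficient hosts lacking the IL-7 receptor. They should have no hyperplasia, higher starting mRNA and no response to transfer. Ordinary recipients should rise toward them.
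4. Test consumption with receptor-deficient T cells, which should leave hyperplasia intact, and confirm that they engraft. Animals with only naive T cells of irrelevant specificity should resemble reconstituted ones, arguing against inflammatory induction.
5. At one time point, divide the fold change in light by the fold change in producer number. Ask whether this rough per-cell value moves in the same direction as qPCR.

Base acceptance on that last comparison, and estimate its variability from your own animals. Interpret it cautiously if rat producers prove to be a small, selectively lost population, or if colitis adds much leukocyte RNA. Antibiotics or germ-free housing may leave little hyperplasia to reverse. Proving increased transcription per cell would require nascent RNA from sorted producers, and neither of your assays measures available IL-7 protein.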